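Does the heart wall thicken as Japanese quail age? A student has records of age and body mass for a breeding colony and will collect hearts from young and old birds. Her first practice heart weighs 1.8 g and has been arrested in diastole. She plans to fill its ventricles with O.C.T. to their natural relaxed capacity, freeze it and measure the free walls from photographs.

Such measurements come from transverse cuts through a frozen heart whose cavities are held open by medium. The amount injected affects both how far the walls stretch and whether they remain whole.

**1. Why is natural capacity a poor target?**

The delicate right wall can split during freezing, even with just one stroke volume inside. The likely explanation is that the medium gains volume while the tissue becomes rigid. Her end-diastolic target is about threefold too high.

**2. How much should this heart receive?**

Each ventricle should get half a predicted stroke volume. The prediction in millilitres is 0.175 times heart mass in grams raised to the power 1.05. Here, 0.175 × 1.8^1.05 is about 0.32 mL, so she should inject 0.16 mL per ventricle, just to keep the chambers distinct.

**3. How can she tell whether that suits quail?**

The rule is provisional, so she should freeze and slice several practice hearts. Split walls mean she needs less, whereas sunken cavities should prompt a search for leaks. She should then use one fraction at every age and exclude torn specimens.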